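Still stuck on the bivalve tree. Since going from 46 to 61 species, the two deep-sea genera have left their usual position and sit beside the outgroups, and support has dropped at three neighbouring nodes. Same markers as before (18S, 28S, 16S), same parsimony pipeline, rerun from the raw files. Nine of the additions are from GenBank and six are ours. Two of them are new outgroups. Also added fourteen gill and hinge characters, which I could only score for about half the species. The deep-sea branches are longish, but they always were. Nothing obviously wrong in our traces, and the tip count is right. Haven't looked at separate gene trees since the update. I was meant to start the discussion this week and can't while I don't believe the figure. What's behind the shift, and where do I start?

My best bet is long-branch attraction to the two new outgroups. The deep-sea branches needn't have lengthened if they now have something long to join. I'll start by dropping just those outgroups, realigning and rerunning, then work down this list.

1. If the old position returns, the outgroups are implicated. I'll also prune them from the current alignment without realigning. Recovery there points to attraction, while recovery only after realignment points to disturbed alignment. Closer outgroups and partitioned GTR+G likelihood address the first, and masking ambiguous loops addresses the second.
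2. An added sequence could be contaminated, misidentified or reversed, even with clean traces. I'll build the three gene trees and BLAST all fifteen additions, outgroups first, then correct or remove offenders.
3. The new characters could be pulling the tree or making half-scored taxa unstable. I'll rerun without those fourteen and check that unscored cells are question marks, not zeros. Shared gill reductions scored as several absences may need recoding. If the characters are responsible and the pipeline uses direct optimization, as in POY, the alignment may also be shifting to fit them. In that case, I'll load structurally secure regions as prealigned and optimize only the ambiguous ones, keeping non-homologous helices apart.
4. A patchy GenBank taxon could be wandering and lowering support. RogueNaRok on the bootstrap trees should show what to prune.

If nothing stands out, I'll confirm that the original 46 still give the old tree and add the newcomers in batches. Should the placement remain sensitive, I'll report it as unresolved. Meanwhile, I can start the discussion with the stable clades.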